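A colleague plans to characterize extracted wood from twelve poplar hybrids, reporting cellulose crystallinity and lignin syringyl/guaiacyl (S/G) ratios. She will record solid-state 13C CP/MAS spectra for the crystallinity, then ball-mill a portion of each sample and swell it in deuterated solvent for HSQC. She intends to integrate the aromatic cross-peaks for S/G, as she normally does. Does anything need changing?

The plan is sound. Poplar S/G comes out roughly halved, with a narrowed range, when it is obtained by subtracting a pine template from CP/MAS spectra. That situation calls for amplitude-only peak fitting and a local check, because labs' results differ. Her ratios, however, will come from HSQC, where the S and G cross-peaks are separate and no template is involved. Her solid-state spectra serve only for crystallinity. She should integrate as usual, halve the S2,6 integral because it represents two positions, and divide by the G2 integral.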